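Beneath a trypanosome's surface, microtubules lie about 50 nm apart. Enlarge the cell in a swelling gel, and they end up farther apart than the gel's expansion predicts, probably because structures swell differently. A narrow search based on the gel misses them.

Likewise, a dose of BAY 87-2243 that stops respiration in human cancer cells can leave mouse melanoma cells respiring, possibly because the binding site differs. In each case, a number belonging to one material is treated as universal, and the next step inherits the error.

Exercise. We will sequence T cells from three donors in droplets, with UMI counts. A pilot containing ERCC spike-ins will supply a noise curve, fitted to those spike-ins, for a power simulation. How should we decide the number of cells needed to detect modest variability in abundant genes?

Solution. The simulation measures one class of molecule to describe another, which makes the second resemble the first. The spike-ins are our gel or human cells, and the sample size is our search window or dose. The direction must be learned by measurement: spike-ins can be much noisier than genes, for no established reason. We could therefore order too many cells, or abandon a feasible experiment.

Base the calculation on endogenous genes, whose technical noise can be almost purely Poisson after allowing for depth. Exclude spike-ins from each cell's total N, and find each gene's pooled fraction M = Σk/ΣN from its counts k. Simulate Poisson(N × M) counts as the null, add the variation you hope to detect, and increase the cell number until the two separate reliably. Laboratories disagree here, so include droplets of uniform RNA in the pilot and check that they match the null.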